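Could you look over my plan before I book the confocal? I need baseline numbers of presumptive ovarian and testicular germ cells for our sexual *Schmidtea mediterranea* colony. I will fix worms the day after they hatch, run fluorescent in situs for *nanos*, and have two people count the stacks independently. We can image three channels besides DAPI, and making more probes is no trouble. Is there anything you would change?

Add a *piwi-1* probe and require it together with *nanos* for every germ cell you count. Where the ovaries will form, expect some three-fifths of *nanos* cells to lack it. They are probably somatic, and both your scorers would include them, agreeing on a female number around 2.5 times too large. The testicular count has no such excess.

1. Give each probe its own channel. You need both because *piwi-1* also labels neoblasts.
2. Verify that *piwi-1* appears in nearly every dorsolateral *nanos* cell and in neoblasts at your scoring depth. If it does not, fix the detection before rejecting cells.
3. Score anteroventral and dorsolateral regions separately, leaving out the eyes. Look for both signals around the same nucleus in single planes, since projections can merge neighbors.
4. Report double positives per worm, with *nanos*-only cells outside that total. The evidence for the exact proportion is thin, so see how it varies among your worms.

Use the spare channel for *klf4l* only if you want subpopulations. Making it a requirement would discard close to half your ovarian germ cells.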